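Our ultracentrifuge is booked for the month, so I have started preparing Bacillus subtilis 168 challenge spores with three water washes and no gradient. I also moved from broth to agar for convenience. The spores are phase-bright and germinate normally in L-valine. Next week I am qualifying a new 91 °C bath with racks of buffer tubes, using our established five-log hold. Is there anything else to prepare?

Yes, you need a new survival curve. Skipping the gradient leaves spores harder to kill with wet heat, and this effect is greater for agar-grown crops. A perfectly good bath could fail at your old hold. Normal germination offers no reassurance, and neither would unchanged core water or calcium dipicolinate.

Prepare two independent harvests exactly as you will next week, with matching counts, storage and preheating. Heat them in your buffer at 91 °C and plate timed samples, continuing well beyond the old hold. Find when each count drops to one hundred-thousandth of its starting value. Avoid extrapolating from early points, because the log survival curve may bend.

Use the longer time, plus the rack's warm-up and a batch allowance. Confirm it in the coldest tube with enough thrice-washed spores to demonstrate five logs.

Please do not just add a guessed percentage to the old hold. The available data are too sparse to support a standard adjustment. When you go back to gradients, determine the time again for that preparation.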